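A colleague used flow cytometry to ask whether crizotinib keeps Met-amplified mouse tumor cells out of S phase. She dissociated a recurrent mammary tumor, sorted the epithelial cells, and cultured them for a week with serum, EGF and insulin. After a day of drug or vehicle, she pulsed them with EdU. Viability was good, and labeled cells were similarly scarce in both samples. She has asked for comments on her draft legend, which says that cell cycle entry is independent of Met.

An inhibitor can lower EdU labeling only if untreated cells are entering S phase. Hers mostly were not, so the legend is unsupported. Sorting removed the stroma, a likely source of the Met ligand HGF. Even amplified cells can need that ligand despite serum, EGF and insulin.

I recommend sorting a fresh digest and plating it immediately with 250 ng/mL HGF, reserving some cells for culture without it. After confirming that the amplification persists, she should set up vehicle, HGF alone, 500 nM crizotinib alone, and the combination, with a non-amplified line treated identically. Each drug sample's EdU-positive fraction should be compared with the vehicle sample sharing its HGF level.

If HGF raises labeling and crizotinib reverses the rise, the cells are sensitive and were short of ligand. Phospho-Met staining and three-day cell counts would strengthen that reading. If controls remain quiet, the question stays open.

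This requirement rests on little direct evidence, and not every lab sees it. She should let the paired conditions decide before rewriting the legend.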